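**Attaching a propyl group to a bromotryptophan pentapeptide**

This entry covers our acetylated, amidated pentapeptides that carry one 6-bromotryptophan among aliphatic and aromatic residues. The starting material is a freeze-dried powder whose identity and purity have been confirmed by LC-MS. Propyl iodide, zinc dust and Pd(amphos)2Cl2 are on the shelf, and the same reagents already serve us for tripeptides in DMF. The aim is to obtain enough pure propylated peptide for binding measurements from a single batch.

Most people would reuse the tripeptide conditions and turn up the heat if the reaction dragged. However, these larger, oilier substrates may barely dissolve in neat DMF, and poor dissolution goes with sluggish Negishi coupling and extensive debromination. Heating does not dependably correct it.

1. **Test the powder in solvent.** If it will not clear in DMF at working strength, use 60% DMF and 40% DMSO by volume, and confirm that it dissolves. This is the most important decision. DMSO brings the peptide into solution without stopping the reaction, while keeping DMF in excess generally gives better yields than pure DMSO.
2. **Pilot 25% DMSO alongside it if you can spare peptide.** Some cloudiness is acceptable there. Both compositions are provisional, having been tried on only one substrate.
3. **Expose fresh zinc metal.** Give the dust about four minutes in stirred 2% aqueous HCl and rapid washes with water, ethanol, acetone and dry ether. Dry it for one hour at 100 °C in vacuum, store it under argon, and repeat the drying for 30 minutes on the day.
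4. **Exclude moisture and oxygen.** Both consume the alkylzinc reagent, so take the peptide up in anhydrous solvents and sparge with argon for 30 minutes.
5. **Assemble under argon.** Begin with zinc (4.4 equivalents) and catalyst (10 mol%), then introduce solvent, propyl iodide (four equivalents) and peptide solution.
6. **Let it react.** Purge for five minutes, cap tightly and allow 24–48 hours at 40 °C. Stir briskly, since the reagent forms at the metal surface.
7. **Measure three LC-MS peaks at 220 nm.** Quantify product, remaining bromide and the bromine-free peptide, 78 Da lighter than the bromine-79 substrate, because conversion alone counts that waste as success. If you are far from 80–90% product and under 10% debromination, return to steps 1, 3 and 4.
8. **Isolate the product.** Cool, spin out the solids and run reversed-phase HPLC. Record an NMR spectrum to catch impurities that LC-MS overlooks.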